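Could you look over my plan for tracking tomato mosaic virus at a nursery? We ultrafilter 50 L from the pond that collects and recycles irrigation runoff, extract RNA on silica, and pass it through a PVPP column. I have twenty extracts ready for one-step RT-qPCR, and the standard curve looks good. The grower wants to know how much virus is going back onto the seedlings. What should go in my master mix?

Most people would add BSA and stop there. However, concentrated humic substances can survive both columns, and BSA may recover only a cycle or nothing, leaving your estimates far too low. Include T4 gene 32 protein at 25 ng/µL alongside non-acetylated BSA at 400 ng/µL, both final, in samples and standards. It probably assists reverse transcription and can recover five or more cycles. Evidence is limited and labs disagree, so spike viral RNA into pond extract and clean water, with and without it. Allowing for native virus, see whether the Ct gap narrows.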